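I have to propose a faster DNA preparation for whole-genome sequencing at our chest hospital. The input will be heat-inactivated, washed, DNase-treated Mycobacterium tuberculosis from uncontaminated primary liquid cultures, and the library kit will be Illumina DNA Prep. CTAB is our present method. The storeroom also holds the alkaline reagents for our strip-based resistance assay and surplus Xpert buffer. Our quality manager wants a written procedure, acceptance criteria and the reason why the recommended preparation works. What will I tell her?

I'll recommend GenoLyse, our strip assay's lysis kit, with ethanol precipitation and beads. It maps around four-fifths of reads, similar to CTAB, without overnight steps.

My reason is that it works in practice, on modest evidence. I can't give her a mechanism. Tagmentation needs double-stranded DNA, which makes alkali look disqualifying, but how far this lysis denatures DNA isn't established. I mustn't claim that denatured DNA can be tagmented. Likewise, heated Xpert buffer extracts fail library preparation despite high yields, even after precipitation or CTAB purification, and nobody knows why. I'll rule that buffer out without inventing an explanation.

The procedure stays whole, because it is unknown which parts are essential.

1. Collect the treated cells from 5 mL of culture.
2. Lyse as the kit directs, but allow 10 minutes at 95°C. Leave the pellet with the lysate until precipitation.
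3. Centrifuge for 10 minutes at 21,000 × g. To 190 µL of supernatant, add 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol.
4. Chill for an hour at −20°C and centrifuge for 10 minutes at 4°C. Rinse with 70% ethanol, dry, and take up in 20 µL of water.
5. Purify with one volume of AMPure XP beads, then prepare libraries using 10 PCR cycles.

She may expect limits on yield and absorbance, but neither reliably predicts sequencing. A 615 bp pncA PCR is useful because it flags the Xpert failure. It can't be the final criterion, since NucleoMag Pathogen extracts give a band and acceptable libraries but poor mapping.

For acceptance, I'll process a few of our cultures by both GenoLyse and CTAB, including a low-yield one, where performance is uncertain. An absent band means troubleshooting or choosing another method. With bands, we sequence. I'll ask her to approve the change only if mapped percentage and depth per read are comparable or better.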